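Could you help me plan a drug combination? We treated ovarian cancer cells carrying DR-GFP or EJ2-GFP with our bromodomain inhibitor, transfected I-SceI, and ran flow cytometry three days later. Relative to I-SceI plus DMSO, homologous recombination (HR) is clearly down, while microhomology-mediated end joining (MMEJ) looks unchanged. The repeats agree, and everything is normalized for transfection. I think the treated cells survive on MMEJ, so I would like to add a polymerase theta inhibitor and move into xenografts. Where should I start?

Start by establishing whether MMEJ really survives treatment, because your combination rests on that. A drug can turn an integrated reporter green without I-SceI, and those extra cells can replace the ones lost through inhibited repair. Repeats and transfection normalization preserve the error. Evidence for this is limited to a BET inhibitor in one EJ2-GFP line, so test your own compound.

1. In both lines, run DMSO and drug with and without I-SceI, at your original dose and duration.

2. Read the samples lacking I-SceI first. If they match, your comparison is reasonable. If the drug adds appreciable GFP relative to the nuclease-induced signal, call that result confounded and continue below. Subtraction is only approximate, since the signals may not add.

3. Linearize non-replicating reporter plasmids in vitro. Use separate colors for HR, MMEJ, non-homologous end joining (NHEJ), and an uncut transfection marker. For MMEJ, choose 6-base microhomologies recessed 10 bases from the break.

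4. Pretreat for about two hours, transfect, and run flow at 24 hours. Confirm that the cell cycle has not shifted.

5. Transfect intact reporters in parallel under every treatment to correct for expression changes. Calculate F as positive count times mean intensity for the reporter, divided by that product for the marker. Compare percent repair, 100 × F(cut)/F(intact), between drug and DMSO.

6. Check that polymerase theta inhibition removes most of the MMEJ signal, and that DNA-PKcs inhibition nearly eliminates NHEJ while raising HR and MMEJ. Neither check replaces step 1.

If MMEJ holds up, proceed to combination tests in culture. If it falls, your compound may already inhibit both pathways, and the rationale needs rethinking before you use animals. Plasmids lack native chromatin and replication, and the exposure is shorter, so such a fall supports inhibition at chromosomal breaks without proving it.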